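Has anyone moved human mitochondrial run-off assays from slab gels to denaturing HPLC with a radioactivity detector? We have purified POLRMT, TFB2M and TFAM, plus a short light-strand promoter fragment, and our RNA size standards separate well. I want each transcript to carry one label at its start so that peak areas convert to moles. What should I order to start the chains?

**Best answer:** Order the RNA trimer corresponding to positions +1 to +3 and put the label on its 5′ phosphate. Its three bases are identical, so it looks prone to slipping, yet POLRMT extends it cleanly to full length. The customary dinucleotide is the one that slips, and it also forms a dead-end product by adding the +4 nucleotide prematurely. Shifting the trimer to +2 to +4 for a firmer anchor gives poor priming. All of this happens in the reaction tube, so either alternative should shrink your run-off peak just as it would a gel band.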